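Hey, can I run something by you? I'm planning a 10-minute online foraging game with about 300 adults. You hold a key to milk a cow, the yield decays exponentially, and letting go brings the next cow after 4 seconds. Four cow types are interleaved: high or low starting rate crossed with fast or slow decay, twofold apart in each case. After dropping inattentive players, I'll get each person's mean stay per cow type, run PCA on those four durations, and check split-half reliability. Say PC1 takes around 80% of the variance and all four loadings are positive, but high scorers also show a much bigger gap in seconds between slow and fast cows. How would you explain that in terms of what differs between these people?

Suppose I concluded that high scorers both stay longer and are more sensitive to decay, and I was wrong despite attentive players and excellent split-half reliability. Where would the mistake be? Reliability would only tell me that the pattern repeats, so I'd look at the step where I treated seconds as the quantity people are choosing.

If someone leaves when the yield falls to a threshold, their stay is the decay time constant multiplied by ln(starting rate/threshold). Lowering that threshold adds time to every cow, but twice as much to slow cows. With illustrative time constants of 3 and 6 seconds, halving the threshold adds about 2.1 seconds to fast cows and 4.2 to slow ones. The gap grows by 2.1 seconds with no change in sensitivity. This follows directly from your design, and it is large enough to produce the whole pattern, since doubling the fast stay also doubles the gap.

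Could high scorers instead be stretching all their stays by a common factor, perhaps through timing? That would also widen the gap, but I can tell the two apart. Stretching widens the gap between high and low starting rates too, whereas a threshold shift leaves it fixed at the time constant multiplied by ln 2.

My explanation would be that these people differ mainly in one thing, how low they let the yield fall before leaving. The bigger gap needs no second trait and isn't evidence of better discrimination. I'd expect slow-cow loadings about twice the fast-cow loadings in a PCA on unstandardised durations. To check, convert each stay to log yield at leaving and repeat the analysis. High scorers should sit lower by about the same amount on all four cows, and only differences remaining on that scale would call for a further explanation.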